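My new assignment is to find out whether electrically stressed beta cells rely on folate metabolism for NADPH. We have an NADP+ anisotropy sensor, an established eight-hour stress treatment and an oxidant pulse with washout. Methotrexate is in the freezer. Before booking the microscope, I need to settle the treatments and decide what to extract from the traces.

I will keep all eight hours of stress, so adaptation can develop, and add methotrexate for just the last one. Present throughout, it can erase the effect, possibly by stopping NAD kinase from enlarging the NADP+ pool. Added late, it should leave that extra NADP+ oxidised. I will therefore compare final minus baseline anisotropy against stressed vehicle controls, expecting a lower plateau even if the half-time is unchanged. A continuous-dose arm will test the timing, though only measuring NADP pools can show whether the pool really changes.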